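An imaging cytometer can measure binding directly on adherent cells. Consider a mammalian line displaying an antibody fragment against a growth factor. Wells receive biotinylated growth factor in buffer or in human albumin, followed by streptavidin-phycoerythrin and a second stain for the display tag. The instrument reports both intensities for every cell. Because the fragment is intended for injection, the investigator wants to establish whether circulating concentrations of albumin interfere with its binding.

The essential addition is a reference line displaying an unrelated protein that binds the same growth factor but not albumin. At hundreds of micromolar, albumin can increase the staining of target binders without affecting non-binders. The curve expected in the absence of competition may thus slope upward, and a level curve may conceal a loss. Subtracting negative wells cannot correct an increase that those wells never show.

1. Fix the growth factor concentration and prepare albumin from zero to 600 µM, with several points near the top.

2. Run the reference, preferably from another scaffold, at every concentration. Do likewise with the parental scaffold and a binder of an irrelevant target. Confirm that the display tag does not bind albumin.

3. Examine the controls first. Brightening negatives suggest nonspecific staining. If they stay flat while fragment and reference both rise, the rise is an assay effect. A fragment that falls while the reference holds or rises suggests competition.

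4. Subtract background and divide by display intensity to obtain S. Calculate R = S(with albumin)/S(without albumin), then Q = R(fragment)/R(reference). A value near one means that the fragment tolerates albumin as well as the reference does.

5. Compare any decline with the model for mutually exclusive binding, occupancy = T/[T + Kt(1 + A/Ka)]. T and A are free target and albumin concentrations, and Kt and Ka are their dissociation constants. Tight, exclusive albumin binding makes the signal collapse, but even binding undetectable at a few micromolar may matter at 600 µM.

The enhancement rests on limited evidence and its cause is unknown, so let the reference establish its size on this instrument. Q is unvalidated and assumes proportionally equal enhancement. Match target occupancy where possible and check with a second reference. Report a shared rise as retained binding, since an affinity claim requires kinetics or target titrations with separately fitted plateaus.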